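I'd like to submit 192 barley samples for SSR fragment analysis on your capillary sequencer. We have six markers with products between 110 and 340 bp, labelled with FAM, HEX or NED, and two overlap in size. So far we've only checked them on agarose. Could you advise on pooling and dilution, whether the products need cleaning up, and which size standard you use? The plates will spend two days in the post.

Your six markers should fit into one pool per sample, giving two 96-well plates, provided the overlapping pair carry different dyes. If they share a dye, split them between two pools or relabel one. Leave at least 20 to 30 bp between the allele ranges of markers with the same dye, since agarose sizes are approximate. Please include two repeated reference samples and a no-template control on each plate, which will mean a third plate.

Amplify each marker separately, then pool. For clear agarose bands, start with 1 µl of each FAM product and 2 µl of each HEX or NED product, as these usually give weaker signals, and make up to 50 µl with water. A typical loading is 1 µl of this in about 9 µl of Hi-Di formamide with size standard. Cleanup is normally unnecessary because dilution reduces the salt and leftover primer enough.

FAM, HEX and NED need a ROX-labelled standard with dye set D, and GeneScan 500 ROX would cover your range comfortably. Please have the standard and dye calibration confirmed with your booking, and leave out the formamide and standard, which are best added just before the run.

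I'd first send about eight varied samples, pooled at final dilutions of roughly 1:20, 1:50 and 1:100, plus each marker alone for a couple of them. Agarose predicts fluorescence poorly, and this pilot will reveal weak markers and overloaded peaks that bleed into other colours. If you see split peaks 1 bp apart, a final extension of 30 minutes at 72°C usually helps.

Two days at ambient temperature is fine. Send 15 to 20 µl per well, firmly closed with strip caps or a heat seal, wrapped in foil and padded in a rigid box, since leaks are the main risk. Post early in the week, include a plate map listing dyes and expected sizes, and keep the undiluted products frozen for reruns.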